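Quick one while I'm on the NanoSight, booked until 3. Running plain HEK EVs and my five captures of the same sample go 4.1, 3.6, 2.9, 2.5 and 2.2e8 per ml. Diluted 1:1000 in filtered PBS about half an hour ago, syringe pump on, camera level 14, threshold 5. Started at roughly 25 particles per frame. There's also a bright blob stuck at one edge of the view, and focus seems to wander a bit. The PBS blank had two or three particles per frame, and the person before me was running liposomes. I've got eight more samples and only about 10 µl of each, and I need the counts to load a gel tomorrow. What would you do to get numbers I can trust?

Clean the cell and measure a fresh dilution before touching the other samples. A steady fall most likely means that EVs are sticking to the syringe and tubing, or that a bubble (probably your blob) is disturbing flow and focus. Don't average those five captures.

- Flush with filtered water, then PBS. If the blob stays, open and clean the cell as your facility directs, and refill slowly without bubbles. Your blank is acceptable, but recheck it.
- Aim for 40 to 60 particles per frame, which means about 1:500. Put 2 µl into 1 ml in a low-binding tube immediately before each run, keeping the rest for the gel.
- Prime with sample, let the flow settle and refocus. Keep the camera level, threshold and timing identical throughout.
- Take three 60 second captures, flushing between samples. Allow about ten minutes per sample.

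If the fresh dilution agrees within about 10 to 15% with no trend, carry on. If it still falls, refocus and push through more sample. Recovery on refocusing points to drift, while recovery with new sample suggests adsorption or poor flow, so check for leaks.

If time runs short, take three 30 second captures at the same delay after dilution, which should do for relative loading. Failing that, load by a sensitive protein assay or equal starting medium volume.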